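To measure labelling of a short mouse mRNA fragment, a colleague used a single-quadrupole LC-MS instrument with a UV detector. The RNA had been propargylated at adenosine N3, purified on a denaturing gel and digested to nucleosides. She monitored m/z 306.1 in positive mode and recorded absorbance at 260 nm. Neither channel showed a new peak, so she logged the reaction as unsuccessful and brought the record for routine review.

Monitoring the parent nucleoside plus propargyl is the usual approach, but here it targets a compound that is essentially gone after gel purification. Water opens the alkylated ring, and the formamide goes on to lose its formyl group. The shift thus passes from +38 through +56 to +28 Da. Her selected-ion method never recorded that final aminoimidazole. The UV channel offers little backup, as the product seems to be a weak absorber at 260 nm and may elute under guanosine.

She should reinject with m/z 296.1 as the main channel, adding 324.1 for the formamide and keeping 306.1 for the intact adduct. An unmodified digest will show the background and help reveal any loss of adenosine. Keeping all three channels matters because the timing of conversion is not established. For methyl or allyl labels, which convert incompletely, she would need the corresponding three as well.

She should also react some undigested RNA with biotin azide and copper catalyst. The opened product remains clickable, so a gel shift together with a 296.1 peak would overturn her entry.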